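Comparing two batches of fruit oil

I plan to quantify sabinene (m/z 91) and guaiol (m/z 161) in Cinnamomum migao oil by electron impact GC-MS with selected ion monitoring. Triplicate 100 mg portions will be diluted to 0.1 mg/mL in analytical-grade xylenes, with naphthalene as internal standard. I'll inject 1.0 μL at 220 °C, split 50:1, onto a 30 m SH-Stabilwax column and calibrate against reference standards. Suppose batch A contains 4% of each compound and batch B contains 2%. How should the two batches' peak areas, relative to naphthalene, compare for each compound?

Guaiol's area relative to naphthalene should be about twice as large in A as in B, but sabinene is unlikely to give a usable ratio, because the solvent will obscure it.

On a polyethylene glycol column such as Stabilwax, sabinene elutes very close to ethylbenzene and p- and m-xylene, all components of ordinary xylenes. Selected ion monitoring cannot separate their signals, since m/z 91 is the base peak of these aromatics. Your solutions contain only 4 or 2 μg/mL sabinene in roughly 860 mg/mL solvent, an excess of at least 200,000-fold that splitting does not change. Sabinene will either fall within the solvent delay or be buried in an overloaded solvent peak, and the standards will suffer equally. Naphthalene and guaiol elute much later, so their ratio is unaffected.

Prepare the samples and standards in hexane, which elutes well before sabinene, and confirm with a blank that the window is clear. Both compounds should then show the expected 2:1 ratio between A and B.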